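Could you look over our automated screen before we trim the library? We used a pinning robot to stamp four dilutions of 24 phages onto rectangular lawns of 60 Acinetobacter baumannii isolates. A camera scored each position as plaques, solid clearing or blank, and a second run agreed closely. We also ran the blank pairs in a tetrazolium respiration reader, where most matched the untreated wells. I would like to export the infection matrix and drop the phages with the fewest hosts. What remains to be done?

Keep all the phages for now. Your robot is still reading lawns, and an A. baumannii strain can support a phage in broth while showing no plaques on agar. A second run shares that bias. Respiration cannot close the gap, because a culture can keep growing while it releases phage. You need to count progeny.

1. Review the images. Pairs with discrete plaques are finished. Blanks and solid clearings are undecided, although further dilution may resolve a clearing into plaques. Begin with the phages you meant to discard.
2. Assign each phage an indicator on which it makes countable plaques. Everything depends on this, as a negative titration means nothing without one. The propagation host may not serve, so search your matrix or try capsule-deficient mutants.
3. For every undecided pair, prepare three cultures, each with overnight growth diluted 1:100 in 6 ml LB and phage at roughly 10^4 PFU/ml.
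4. Alongside them, run the phage on a known host, the phage in sterile broth, and each isolate alone. The last reveals prophages or inhibitors that mark the indicator.
5. Shake at 37°C for three days, with a daily 1:100 transfer to fresh broth. Take samples before each transfer and at the finish.
6. Filter the samples, or use chloroform for phages that tolerate it, and titre on the indicator. Pipette 5 µl spots, since pins deliver too little.
7. Compare the titres with P0/100^k, the most that a starting titre P0 leaves after k transfers without replication. Two transfers leave about 1 PFU/ml, beneath your 200 PFU/ml detection limit.

Export a separate liquid matrix. Score "replicates in liquid" where titres remain detectable and far above carryover with clean controls, and "no infection detected" where the phage disappears yet flourishes on its known host. Retest late or lone positives from the original stock, as mutants could explain them. Your own results will show how often the screen misses hosts, for which there is no dependable general figure.

If treatment is the goal, assess suppression separately by OD600 at a multiplicity of infection of 1, using only readings before cells clump, roughly the first ten hours.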